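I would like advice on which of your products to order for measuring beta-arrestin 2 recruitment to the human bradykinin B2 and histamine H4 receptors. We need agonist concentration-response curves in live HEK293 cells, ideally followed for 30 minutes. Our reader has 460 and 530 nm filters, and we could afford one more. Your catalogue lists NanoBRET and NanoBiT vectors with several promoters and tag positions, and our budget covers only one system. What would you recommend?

I would choose NanoBiT. I'm not the supplier, so confirm current kit contents with Promega before ordering. NanoBiT follows recruitment in live cells, is sensitive at low expression and needs no emission filter, provided your reader has an open luminescence position.

Order the NanoBiT PPI MCS Starter System and enough Nano-Glo Live Cell Assay System for your curves. You will also need both receptor cDNAs and beta-arrestin 2. Use the HSV-TK promoter vectors, since low expression limits background, and move to CMV only if the signal is too dim. Tag the receptors at the C terminus, which faces the cytoplasm. Start with receptor-LgBiT and N-terminally tagged SmBiT-arrestin, then try swapping the fragments or tagging arrestin's other end if the response is small.

For a first run, seed about 20,000 cells per well in white, poly-D-lysine-coated 96-well plates and transfect 50 ng of each plasmid per well. After 24 to 48 hours, change to HEPES-buffered HBSS or Opti-MEM, add substrate and record about 10 minutes of baseline at 37°C. Add agonist and read every minute or so for 30 minutes. Try 10 pM to 1 µM bradykinin, with 0.1% BSA to limit sticking, and 1 nM to 100 µM histamine. Divide each well by its own baseline, then by the time-matched vehicle to correct for signal decay, and fit the peak or area under the curve.

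Establish the assay with B2 first, as it recruits arrestin strongly, whereas H4 may need more optimisation. H4 is constitutively active and might bind arrestin at rest, so if its raw baseline is high and histamine adds little, test 10-, 100- and 1,000-fold less receptor DNA at fixed arrestin, topping up with empty vector. Avoid JNJ7777120 as your H4 antagonist control, because it is a partial agonist for arrestin recruitment.

NanoBRET is the better choice if you particularly need a ratiometric readout that compensates for cell number and substrate decay. It requires HaloTag 618 ligand and a long-pass filter around 600 to 610 nm alongside your 460 nm filter, as 530 nm will not work for that acceptor. Otherwise, I would spend the filter money on substrate.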